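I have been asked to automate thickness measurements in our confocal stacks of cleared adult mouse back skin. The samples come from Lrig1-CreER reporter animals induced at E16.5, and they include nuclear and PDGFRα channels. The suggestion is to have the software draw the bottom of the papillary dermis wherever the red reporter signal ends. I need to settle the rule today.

That rule assumes the label stops where papillary dermis does. If induction was efficient, I should also find numerous red sheath cells, reticular fibroblasts and scattered Sca1+ cells in the adipocyte layer, so my boundary would fall much too deep. Sparse induction would fail differently, mainly outlining arrector pili and dermal papillae.

I will draw boundaries from tissue architecture with red hidden, then calculate the red share of PDGFRα+ cells within each region. These expectations come largely from limited section data, so I will check several stacks by hand.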